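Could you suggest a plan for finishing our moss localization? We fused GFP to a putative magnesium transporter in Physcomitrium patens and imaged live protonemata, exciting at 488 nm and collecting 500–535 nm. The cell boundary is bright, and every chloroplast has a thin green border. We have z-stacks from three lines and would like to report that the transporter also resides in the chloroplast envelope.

Normally one reads a green border as envelope GFP because chlorophyll emits red, but chloroplast autofluorescence can draw that same border at your settings. Identify the emitter first. Measure green-channel fluorescence lifetimes at the border, the chloroplast interior and the labeled cell boundary. GFP typically gives 2–3 ns, while chloroplast background usually decays faster. If you lack lifetime hardware, unmix spectra using GFP and untransformed moss chloroplasts as references. Pursue an envelope assignment only if the border contains GFP's signature. Meanwhile, describe it as possible autofluorescence.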